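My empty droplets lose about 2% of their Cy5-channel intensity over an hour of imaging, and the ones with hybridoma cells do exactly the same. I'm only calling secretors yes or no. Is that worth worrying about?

No, a 2% drop over an hour is fine for yes or no calls. It's the same with and without cells, which points to slight photobleaching or lamp drift, and a real secretor should stand well clear of it.

Keep your imaging settings and set the threshold from empty droplets at the same time point, for example their mean plus three standard deviations. That takes care of the drift, as does using a bead-to-background ratio if yours is a bead assay.

I'd only revisit it if cell-containing droplets began fading faster than the empties.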